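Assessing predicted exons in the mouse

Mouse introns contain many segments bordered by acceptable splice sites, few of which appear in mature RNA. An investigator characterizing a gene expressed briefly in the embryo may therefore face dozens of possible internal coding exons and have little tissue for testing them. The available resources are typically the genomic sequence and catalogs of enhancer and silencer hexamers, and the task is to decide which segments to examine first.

The customary measure, motif density within the segment, rewards favorable regions even where no exon exists. True exons tend to be enhancer-rich and silencer-poor relative to their immediate surroundings.

For each catalog, calculate (De − Di) / max(De, Di), defined as zero when nothing matches. Here De is fractional sense-strand coverage of the segment, omitting three bases at each boundary. Di is coverage of both 100-base flanks, taken outside the 20 preceding and 6 following bases.

Because validation rests on human sequence, confirm the advantage using known mouse exons and pseudo-exons.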